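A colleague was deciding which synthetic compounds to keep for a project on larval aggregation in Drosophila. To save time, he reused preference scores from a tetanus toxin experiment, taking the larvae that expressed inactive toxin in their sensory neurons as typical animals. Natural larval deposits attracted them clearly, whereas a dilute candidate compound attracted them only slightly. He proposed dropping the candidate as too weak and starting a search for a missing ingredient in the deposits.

The decision should wait, because he has not yet measured how normal larvae respond. Inactive tetanus toxin can itself blunt attraction, producing scores between those of non-expressing and silenced animals. The slight response may reflect his larvae as well as his compound.

Their attraction to deposits does not settle the matter. Animals can respond well to a natural mixture while being impaired toward a dilute synthetic cue, so even the ranking of stimuli may mislead.

He should obtain background-matched larvae carrying UAS-TNT and the driver's empty landing site, and run a dose-response curve for the candidate in them. At the chosen dose, he should test candidate and deposits on these larvae and both toxin groups together, with plates as replicates. For each stimulus, Tukey intervals on the three genotype differences will show whether the inactive group falls short.

The candidate's fate should rest on how it compares with deposits in the non-expressing larvae. For now, his notes should say that normal attraction to it is unknown and could be greater.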